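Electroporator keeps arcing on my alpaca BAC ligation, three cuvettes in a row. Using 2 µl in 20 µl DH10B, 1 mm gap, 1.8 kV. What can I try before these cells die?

Salt from the ligation buffer is the likeliest cause. Keep the cells on ice.

1. Pulse 20 µl of cells alone in a fresh, cold, dry cuvette without bubbles. A time constant around 4 to 5 ms points to the ligation.
2. If that passes, use 0.5 µl of ligation, or 1 to 2 µl of a fivefold dilution in water, at 1.3 to 1.5 kV, which also suits large BACs.
3. If the cells alone arc, wash them twice in ice-cold 10% glycerol or change batches.

For the remaining ligation, drop dialyse on a 0.025 µm membrane over 0.5x TE for an hour or two, then use fresh cells. Use wide-bore tips and avoid columns, which shear BACs. Add 1 ml SOC immediately after pulsing.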